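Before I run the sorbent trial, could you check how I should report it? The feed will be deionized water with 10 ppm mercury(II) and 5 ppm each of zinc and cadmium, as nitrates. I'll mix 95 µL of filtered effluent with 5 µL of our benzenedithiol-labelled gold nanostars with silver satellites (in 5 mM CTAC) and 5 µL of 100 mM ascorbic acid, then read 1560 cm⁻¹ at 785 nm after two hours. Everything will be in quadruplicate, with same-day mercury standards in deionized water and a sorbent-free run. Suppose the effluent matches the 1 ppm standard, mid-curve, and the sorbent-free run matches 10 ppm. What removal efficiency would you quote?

The 1560 cm⁻¹ band belongs to benzenedithiol, so it reports mercury indirectly. Ascorbate reduces mercury(II), which amalgamates with the silver satellites and alters the hot spots that enhance the reporter. The question is whether anything else in the effluent could imitate or suppress that change.

Zinc and cadmium are the obvious candidates, at roughly 75 and 45 µM against 5 µM mercury in a 1 ppm sample. However, their reduction potentials, about −0.76 and −0.40 V, are too negative for ascorbate to deposit either metal, and they bind thiols far more weakly than mercury does. They cannot appreciably consume the roughly 5 mM ascorbate either. The sorbent-free run contains both and matches the 10 ppm standard, which argues against substantial masking. That check is less sensitive if the curve flattens near 10 ppm, but the chemistry gives little reason to expect interference at 1 ppm.

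The sorbent could also release something that binds mercury or alters the particles. To mimic this result with no removal, it would have to hide about 45 µM mercury or offset its optical effect. A material shedding thiols or sulfide could do so, but nothing described suggests one, and it is unlikely for a stable, rinsed sorbent. A mercury spike into the effluent would be a simple check. Otherwise, an ineffective sorbent would give the same reading as the sorbent-free run, which also shows no evident loss to vessels or filters if handled identically.

The figure to quote is about 90% mercury removal, from (10 − 1)/10. The 95-to-105 µL dilution cancels because the standards receive the same additions. Report it as removal of dissolved mercury measured by SERS, with the sorbent dose, contact time, pH and competing ions, and take the uncertainty from the calibration. For example, a residual of 0.8 to 1.2 ppm would correspond to 88 to 92% removal.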